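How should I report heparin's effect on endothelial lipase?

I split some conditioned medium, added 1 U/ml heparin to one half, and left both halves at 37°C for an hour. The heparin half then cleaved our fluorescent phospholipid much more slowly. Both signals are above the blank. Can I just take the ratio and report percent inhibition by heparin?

That ratio may reflect faster decay. This much heparin can reduce the soluble enzyme's half-life from around 25 minutes to around 15, leaving about a third of the control's activity after an hour.

The evidence is sparse, so test it. Sample both halves at 0, 5, 10, 20, 30 and 60 minutes, fit ln(activity) against time, and report half-life = −ln(2)/slope. Also spike heparin into a control just before reading, where an instant drop would suggest assay interference. Compare any inhibitor you test later against enzyme with identical heparin and incubation time.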